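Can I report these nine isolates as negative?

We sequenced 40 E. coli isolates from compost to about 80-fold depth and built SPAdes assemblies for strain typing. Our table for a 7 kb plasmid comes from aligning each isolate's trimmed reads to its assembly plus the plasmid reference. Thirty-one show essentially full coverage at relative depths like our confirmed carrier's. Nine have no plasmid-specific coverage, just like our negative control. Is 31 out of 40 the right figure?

A hurried tally can label real carriers as negative when it comes from searching SPAdes output. The assembler sometimes removes a whole plasmid from both contigs and graph although the reads contain it, and negatives obtained that way need checking against the reads.

Your table, however, already comes from read alignments, with the plasmid supplied as a reference. Plasmid reads had somewhere to align whether or not SPAdes kept the plasmid, so assembly loss cannot explain your nine negatives. Your depth is ample, and both groups match their controls, leaving no borderline cases to resolve.

Go ahead and report 31 out of 40, or 77.5%, and describe the plasmid as "not detected in the reads" for the other nine. You don't need reassembly or PCR to support that statement. In your methods, give the cutoffs you used for the fraction of the plasmid covered and for its depth relative to the chromosome. As with any sequencing result, the figure describes the DNA that made it through culture, extraction and library preparation.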